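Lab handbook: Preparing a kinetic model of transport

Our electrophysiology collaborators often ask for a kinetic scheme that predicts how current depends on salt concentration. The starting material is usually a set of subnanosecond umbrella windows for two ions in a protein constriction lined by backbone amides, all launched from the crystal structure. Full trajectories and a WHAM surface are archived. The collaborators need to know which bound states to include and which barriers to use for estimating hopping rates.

These surfaces come from holding ions at successive positions and assuming that everything else equilibrates. A side chain that never touches an ion can break that assumption by reshaping its coordinating backbone. If it rarely flips, a stable state can vanish from the surface, and therefore from the kinetic scheme, despite excellent histogram overlap.

1. Plot side-chain torsions in each window for all lining residues, including backbone-only contributors. Flag rare flips and changes with occupancy. Torsions that flip many times per window need no restraint.

2. Recompute the surface once per flagged rotamer, with an identical dihedral restraint throughout, just stiff enough to stop flips. This matters most because it removes the arbitrary mixture. Bias each ion separately, using 0.5 Å spacing and 20 kcal/mol/Å², and run WHAM separately for each rotamer.

3. Compute torsional profiles with zero, one and two ions bound, since loading can change the preferred rotamer. Try windows every 10° at 20 kcal/mol/rad², stiffening them where barriers go unsampled. Start from each rotamer, because disagreement exposes incomplete convergence.

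4. Label each surface by rotamer, because their energy zeros are unrelated. For an equilibrium surface, bias the torsion as a third coordinate or use W(z) = −kT ln Σₛ pₛ exp{−[Wₛ(z) − Wₛ(z₀)]/kT}. Here pₛ is the population of rotamer s at reference ion positions z₀, and Wₛ is its surface with the restraint's within-basin bias removed.

5. Confirm that an occupancy stabilized by a rotamer also favors that rotamer, as thermodynamics requires. Only then pass on the states and barriers, with their rotamer labels.

These settings rest on one protein and one force field, and the standard options in step 4 were not tested there. Check convergence in your own system before anyone fits rates.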